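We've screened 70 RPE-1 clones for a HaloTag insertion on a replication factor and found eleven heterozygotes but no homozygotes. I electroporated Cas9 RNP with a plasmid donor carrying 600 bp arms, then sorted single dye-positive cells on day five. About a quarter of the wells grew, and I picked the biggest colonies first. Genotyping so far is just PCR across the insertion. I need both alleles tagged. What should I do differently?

My best bet is that picking the biggest colonies selected against slower-growing homozygotes, although with eleven heterozygotes in 70 you'd expect barely one anyway.

1. Recheck those eleven with junction PCRs and a western, since the shorter, untagged product amplifies preferentially.
2. Repeat the electroporation with 24 hours of DNA-PK inhibitor (1 µM AZD7648) to favour homologous repair.
3. Label to saturation, sort the brightest few percent into conditioned medium, and keep slow colonies too.
4. Confirm loss of untagged protein and two tag copies by ddPCR, because the inhibitor promotes large deletions that mimic homozygosity.

Alternatively, retarget a heterozygote, sequencing its untagged allele first because the guide site probably carries an indel. If homozygotes still never appear, suspect impaired function and try the other terminus or a longer linker.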